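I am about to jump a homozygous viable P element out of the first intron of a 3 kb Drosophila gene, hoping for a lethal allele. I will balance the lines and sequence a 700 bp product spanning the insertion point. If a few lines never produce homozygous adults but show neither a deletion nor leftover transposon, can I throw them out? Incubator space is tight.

Make room for one more generation. Cross each line, and the original insertion stock, to a deficiency that spans your gene. If both complement, outcross and look elsewhere for the lethal.

Your product leaves most of the gene unexamined. Lines like these can be true alleles, and can have indels of a few bases 1–2 kb away, too small for a routine gel. Only one insertion, at *acal*, provides evidence for those indels, so I can't give you odds for yours.

When only the excision fails to complement, proceed as follows.

1. Check it against independent alleles and mutants of nearby genes.
2. Take DNA from nonfluorescent embryos of a GFP-balanced stock.
3. Sequence about 5 kb covering the gene and flanks, comparing with the original stock, background strain, reference and other alleles.
4. Verify unique changes with a separate PCR and call them candidates. If there are none, try a larger window.
5. Test transgenic rescue, which implicates the region but not particular bases.

Discard a line as background only when the deficiency complements it and its lethality recombines away from your gene.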